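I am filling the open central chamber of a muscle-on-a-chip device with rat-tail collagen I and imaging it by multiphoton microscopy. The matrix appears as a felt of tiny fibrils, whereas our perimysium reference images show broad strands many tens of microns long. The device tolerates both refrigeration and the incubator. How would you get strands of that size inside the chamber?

The fiber sizes in such images depend on how crowded collagen was during assembly. Long, thick bundles form with 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy, whereas refrigeration at 4 °C achieves less. Blend equal volumes of neutralized 2.25 mg/mL collagen and roughly 400 mg/mL PEG in PBS. Load promptly, warm to 37 °C for an hour, then rinse twice. Avoid bigger PEG, which at matching occupancy yields shorter, thinner strands, possibly owing to viscosity. Plain collagen is finer still. Support comes from one laboratory, so image a pilot chip first.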